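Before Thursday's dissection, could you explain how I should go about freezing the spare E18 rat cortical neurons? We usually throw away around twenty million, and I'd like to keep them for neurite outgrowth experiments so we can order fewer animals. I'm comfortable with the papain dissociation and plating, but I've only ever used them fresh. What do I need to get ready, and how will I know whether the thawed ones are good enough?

Freeze them straight after dissociation, before plating, and treat Thursday's batch as a pilot. Expect to lose half or more, but the survivors are usually suitable for outgrowth assays.

Have cryovials, a controlled cooling container, nitrogen space and chilled freezing medium ready. I'd use CryoStor CS10, since neurons generally recover better in it than in homemade mixes. If it won't arrive in time, 90% serum with 10% DMSO is workable, though recovery may be lower and residual serum encourages glia.

- Pellet the spare cells at 200 g for five minutes and gently resuspend in cold freezing medium at about five million per mL. Aliquots of 0.5 mL will give you eight vials.
- Start cooling within about ten minutes, at 1°C per minute in the minus 80°C freezer, and transfer to nitrogen the next morning. Containers can miss their stated rate, so if you can borrow a logging probe, check yours beforehand with a dummy vial of freezing medium and the same load.
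- After a week or so, thaw one vial at 37°C until a sliver of ice remains. Add 10 mL of warm Neurobasal with B27 and GlutaMAX, dropwise at first to limit osmotic shock.
- Spin gently and resuspend with a wide bore tip. If spinning costs too many cells, plate the diluted suspension directly and change the medium once they attach, after two to four hours.
- Plate on poly-D-lysine with laminin, trying your usual live cell density and twice that.

Plate some fresh cells on Thursday on the same coating as your reference. Compare survival at 24 hours and again at your endpoint, because injured cells can take days to die and trypan blue immediately after thawing overestimates survival. Fix both sets at your usual endpoint, such as day three, stain for beta III tubulin, and compare neurite length, branching and the fraction bearing neurites at similar surviving densities.

Set your criteria beforehand. I'd accept outgrowth within about 20% of fresh and a similar response to your usual positive control, confirmed across three dissections before cutting animal orders. If they fall short, they may still serve for optimisation work. Vials from one preparation count as one biological replicate, so bank several litters.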